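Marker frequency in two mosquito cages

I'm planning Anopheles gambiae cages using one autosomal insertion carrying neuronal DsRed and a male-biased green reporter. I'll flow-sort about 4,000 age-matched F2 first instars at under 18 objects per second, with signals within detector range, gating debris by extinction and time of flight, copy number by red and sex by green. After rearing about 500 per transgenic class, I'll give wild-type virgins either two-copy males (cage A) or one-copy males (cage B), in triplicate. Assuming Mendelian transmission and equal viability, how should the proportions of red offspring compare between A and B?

Let's start with what the sorter sees, which is the red light collected from each larva. We are using that as a measure of copy number, so we need to ask what else could make a one-copy male look twice as bright. Size and age could, but these are age-matched first instars, debris is gated out and the detector isn't saturated. Autofluorescence should be faint beside neuronal DsRed, and the non-transgenic quarter of the F2 shows us that background directly.

Could green light leak into the red channel and promote one-copy males into the two-copy gate? Some leakage is plausible, but it would have to approach a whole copy's worth of DsRed to mimic that class. We also have both colours for each larva, and both reporters double together. Among males, leakage therefore shifts the clusters while preserving the roughly twofold dosage difference. If brightness didn't resolve dosage, we would see a single transgenic cloud per sex. If it does, we should see four transgenic clouds plus the negatives, with the brighter cloud in each sex holding half as many larvae as the dimmer one.

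Now we can check the supply. From 4,000 F2 larvae, we expect about 500 two-copy males and 1,000 one-copy males, so the plan fits, although tight gates will trim the smaller class. A few sorting errors would do little: if one-copy males sired 5% of cage A's offspring, we would still get 97.5% red.

Finally, we follow the chromosomes. A two-copy father passes the insertion to every offspring, and a one-copy father passes it to half. The mothers are wild-type virgins, so neither maternal DsRed nor earlier matings can confuse the scoring. We should expect essentially 100% red offspring in A and about 50% in B, a twofold difference in both sons and daughters, with every red offspring carrying one copy.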